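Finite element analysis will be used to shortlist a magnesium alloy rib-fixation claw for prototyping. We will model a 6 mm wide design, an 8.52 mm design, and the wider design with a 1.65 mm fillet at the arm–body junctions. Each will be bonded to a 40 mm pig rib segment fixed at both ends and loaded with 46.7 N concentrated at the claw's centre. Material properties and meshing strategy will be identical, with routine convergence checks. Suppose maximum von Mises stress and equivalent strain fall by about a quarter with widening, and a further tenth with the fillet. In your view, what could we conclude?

The load is concentrated at the claw's centre, making this a three-point style of bending, whereas bone plates are usually tested in four-point bending to give a uniform moment over the working span. Central loading emphasises mid-span and can create a local peak under the load, so it is reasonable to ask whether it has produced the differences between designs.

For that to change the shortlist, the loading would have to favour one geometry in a way that reversed when the moment was spread out. There is little reason to expect that here. All three designs share the span, supports, force, material and meshing approach, and the changes are simple ones. At constant thickness, bending stress varies roughly inversely with width, so going from 6 to 8.52 mm predicts a fall of about 30%. The modelled fall of a quarter is close to that, and the same benefit applies under four-point loading.

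The fillet result is also informative. If the maximum were merely an artefact beneath the load, rounding the arm–body junctions should do little to it. A further fall of a tenth fits relief of a stress concentration at those junctions, which carry load in either arrangement. Four-point loading could alter the absolute stresses and the exact percentages, but it is unlikely to make the narrow or unfilleted claw preferable. The matching fall in equivalent strain is expected, since it follows stress in an elastic material.

We can conclude that widening provides most of the improvement and that the fillet adds a smaller, useful gain, together lowering peak stress and strain by roughly a third under this load. The 8.52 mm claw with the 1.65 mm fillet is the best of the three and should go forward to prototyping.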